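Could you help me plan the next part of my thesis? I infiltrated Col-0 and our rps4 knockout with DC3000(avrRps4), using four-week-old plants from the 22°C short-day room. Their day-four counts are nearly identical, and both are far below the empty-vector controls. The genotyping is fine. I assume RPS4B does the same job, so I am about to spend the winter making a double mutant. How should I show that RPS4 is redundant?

Counts like yours arise when another defense covers for the missing receptor, and in Columbia that cover can depend on cool conditions. It comes partly from SNC1, a gene specific to this accession. A knockout that matches Col-0 in your room may lose all protection at 24°C while Col-0 stays resistant. Not every lab sees this, so test it before committing your winter.

Raise and infect fresh batches at 22°C and 24°C, with a probe level with the leaves and matching humidity and lighting. Keep both bacterial strains. For each genotype, take the mean log10 empty-vector count minus the mean log10 avrRps4 count. Subtract the knockout's figure from Col-0's to get the protection that requires RPS4.

If a gap opens at 24°C, repeat independently and measure there. If both remain protected, edge warmer, but expect Col-0 itself to fail by 28°C.

To name the backup afterward, consider SNC1 alongside RPS4B, comparing wild type, singles and doubles at both temperatures. Meanwhile, write only that you detected no requirement for RPS4 in Col-0 at 22°C.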